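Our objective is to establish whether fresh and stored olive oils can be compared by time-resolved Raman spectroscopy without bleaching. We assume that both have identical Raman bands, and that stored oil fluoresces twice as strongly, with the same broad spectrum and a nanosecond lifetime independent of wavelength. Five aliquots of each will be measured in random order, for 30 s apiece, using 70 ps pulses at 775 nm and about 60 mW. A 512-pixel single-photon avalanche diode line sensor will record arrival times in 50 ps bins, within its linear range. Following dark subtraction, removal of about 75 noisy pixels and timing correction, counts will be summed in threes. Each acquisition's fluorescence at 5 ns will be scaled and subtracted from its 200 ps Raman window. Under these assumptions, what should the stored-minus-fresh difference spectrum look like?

Your early window counts Raman photons plus the fluorescence that arrives during those 200 ps, while the window at 5 ns contains essentially only fluorescence. Because the lifetime is independent of wavelength, the late spectrum has the same shape as the early contamination. Doubling the fluorescence doubles both, so subtracting each acquisition's own scaled background leaves the same Raman spectrum for both oils.

One thing that could mimic small peaks is unequal pixel sensitivity. To survive, though, it would have to differ between the two windows or between samples. Here the same pixels record both windows within their linear range, so a pixel that reads 5% high does so for both the fluorescence and its estimate, and the excess subtracts away. The remaining Raman signal carries that pattern, but identically in both oils, so it cancels in the difference. The same holds for the removed pixels, provided you keep one mask throughout.

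Residual timing error cancels less exactly, because the early window sits on the rising edge of the fluorescence. A slightly misaligned pixel leaves a remainder that is twice as large in stored oil. Your timing correction and three-pixel sums should keep this small, and it would need to exceed the shot noise to matter. As a rough guide, a 1% error does so only above about 10,000 fluorescence counts per summed channel. If you do see ripple, the same pattern in a fluorescence-only sample would identify it as instrumental.

Under your assumptions, the stored-minus-fresh spectrum should be flat and centred on zero, with no Raman peaks or broad fluorescence hump. Subtraction removes the mean fluorescence but leaves its shot noise, so the stored spectra will be up to about 1.4 times noisier than the fresh ones, and the difference will carry noise from both. You can compare the oils without bleaching, with that noise setting the smallest detectable change.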